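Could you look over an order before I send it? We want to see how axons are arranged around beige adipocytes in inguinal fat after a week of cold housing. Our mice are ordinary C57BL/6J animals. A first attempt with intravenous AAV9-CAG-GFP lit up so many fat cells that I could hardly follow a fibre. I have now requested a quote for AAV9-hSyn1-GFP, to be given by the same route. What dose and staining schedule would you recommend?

Your targets are peripheral axons in inguinal white fat, reached through the circulation, and that is a setting where hSyn1 can fail badly. Please change the order to AAV9-EF1α-GFP.

With hSyn1, the adipocytes would go dark, but you could also lose the tyrosine hydroxylase (TH) and CGRP fibres you want to see. Most of these nerves make synapsin 1, yet for unknown reasons that does not predict activity of the viral promoter. Nor will anti-GFP staining repair the loss. EF1α retains both populations, with noticeably less glare from other cells than you saw with CAG.

Here is how I would proceed.

1. Give each mouse 1e12 vector genomes retro-orbitally and allow four weeks for expression. Give a few mice saline so that you can recognise autofluorescence. If your core offers PHP.S, it is also suitable, but avoid MaCPNS2, which misses TH fibres.
2. Prepare whole mounts with antibodies against GFP, TH and CGRP. Take measurements only where axons are separate from fluorescent cells. Describe fibres as TH-positive, since that group includes some sensory axons as well as sympathetic ones.
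3. Before the cold experiment, work out what share of each stained population is green in nerve bundles, along vessels and among adipocytes. My advice rests on small qualitative comparisons, and not every lab sees the same thing, so this check matters. Accept some background in return for coverage, and reconsider promoter or capsid if a population is missing.
4. Should you need genetic selectivity, put a Cre-dependent reporter behind the ubiquitous promoter and use a driver such as Nav1.8-Cre for sensory neurons. Delivering roughly 3e11 vector genomes of PHP.S into the pad restricts spread, but budget for only around 30% of the targeted axonal area. Run Cre-negative animals alongside and look for leaky adipocytes.

Validate fine features such as varicosity size separately, because good coverage does not establish their accuracy.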